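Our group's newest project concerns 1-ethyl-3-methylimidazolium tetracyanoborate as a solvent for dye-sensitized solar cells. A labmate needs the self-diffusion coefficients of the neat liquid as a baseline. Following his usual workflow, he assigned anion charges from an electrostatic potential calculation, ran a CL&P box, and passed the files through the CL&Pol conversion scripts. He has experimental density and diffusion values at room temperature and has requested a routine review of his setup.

Build a second model with atomic dipole moment corrected Hirshfeld (ADCH) charges on the anion, and run it beside the present one. In phosphonium liquids, tetracyanoborate with CHELPG potential-fit charges can gather into clusters when Drudes are introduced, leaving diffusion at roughly a quarter to a seventh of its proper value. The fixed-charge box may give no warning. ADCH corrects this in those liquids, but its benefit with imidazolium is unestablished, hence the paired runs.

Obtain the charges by analyzing the optimized anion's wavefunction in Multiwfn. Give all carbons their average and all nitrogens theirs, ensure that the nine atoms total −1, and then repeat the Drude conversion.

In both models, inspect what the scripts wrote. Only cation–anion Lennard-Jones well depths should be scaled. Including same-ion-type pairs risks an expanded liquid with diffusion at least tenfold too high, which would spoil the comparison.

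With everything else held equal, compare each anion–anion radial distribution function with the nonpolarizable one. Keep the charge set that avoids growing close contacts and reproduces both measured density and diffusion.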